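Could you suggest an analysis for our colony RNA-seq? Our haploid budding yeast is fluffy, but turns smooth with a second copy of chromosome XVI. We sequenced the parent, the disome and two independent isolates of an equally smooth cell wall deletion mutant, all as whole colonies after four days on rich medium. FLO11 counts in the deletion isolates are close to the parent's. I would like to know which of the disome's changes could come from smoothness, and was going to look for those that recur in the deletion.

A smooth mutant's expression profile combines the response to lost structure with whatever else its mutation does. That becomes misleading when the control is flo11Δ. Smoothness can have little effect by itself, but removing FLO11 alters many genes, even its upstream regulators, and so imitates aneuploids that repress it. Your control is smooth with FLO11 expression intact, so that source of overlap is absent. Go ahead with your comparison.

1. Confirm that the two deletion isolates agree, which guards against a stray mutation in either.
2. Normalize the libraries using genes outside chromosome XVI, so that the extra copy does not distort the scaling.
3. Calculate log2 fold changes against the fluffy parent. In the disome, subtract one for genes on chromosome XVI to remove the doubling expected from dosage.
4. Apply the same criteria to both genotypes, such as a significant change of more than twofold. Set aside the deleted gene itself.
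5. Plot the deletion's fold changes against the disome's. Look at whether the strongest responders lie near the line of equality, because a correlation coefficient will not tell you whether their sizes match.
6. List genes that move in the same direction by similar amounts as candidate morphology effects. Changes confined to the disome point to other consequences of its extra chromosome.

A short shared list would be a reasonable outcome, and would not mean that the control had failed. Keep the word "candidate" in your report, since a cell wall deletion can have side effects of its own. Note any differences at the colony edges, and state that the result applies to whole colonies at this age on this medium, because bulk RNA can miss a response confined to one region. The strains you have already sequenced are enough for this analysis.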